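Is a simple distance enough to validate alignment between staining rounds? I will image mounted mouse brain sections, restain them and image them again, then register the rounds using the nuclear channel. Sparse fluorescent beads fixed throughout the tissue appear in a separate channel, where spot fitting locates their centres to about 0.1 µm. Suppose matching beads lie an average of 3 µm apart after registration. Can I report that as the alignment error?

Yes. The time to distrust such a distance is when the reference points are themselves uncertain by an amount comparable to the misalignment. That happens with hand-placed anatomical landmarks once registration is good enough. The score then largely measures the person marking, and separating the two contributions calls for a simulated stack with known transforms.

Your points are bead centres fitted to about 0.1 µm. Nobody is judging where an anatomical feature lies, and the localisation uncertainty is tiny beside 3 µm. The beads also provide an independent check, because the registration uses only the nuclear channel. There is essentially no placement error for a simulation to separate.

Apply the estimated transform to each bead centre from the second round, and measure its distance from the matching centre in the first. Give the mean and an upper percentile, say how the centres were located, and plot the distances across the section to show any poorly aligned patches. Report the 3 µm as your mean target registration error between rounds.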